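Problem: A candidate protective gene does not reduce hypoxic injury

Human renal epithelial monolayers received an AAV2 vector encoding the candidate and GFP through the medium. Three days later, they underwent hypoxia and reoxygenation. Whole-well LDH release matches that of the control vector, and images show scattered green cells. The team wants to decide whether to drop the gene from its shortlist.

Calling the gene inactive would confuse failed delivery with failed protection. AAV2 may reach only about a tenth of these cells, so even complete protection of that fraction would barely shift a whole-well reading. AAV6 can reach almost the entire monolayer at an equal dose, while AAV9 tends to do worse than AAV2.

Before extending the incubation or replacing the promoter, do the following.

1. Count a spare well, then give fresh wells matched AAV6 and AAV2 reporters at 100,000 vector genomes per cell.
2. After 72 hours, measure the green fraction of live single cells by flow cytometry against an untransduced well. The preference for AAV6 has a narrow evidence base, so this confirms it for your cells.
3. Move the candidate and its control into the better capsid, and verify expression of the protein itself.
4. Find the smallest dose that covers the culture without harming viability or elevating injury markers, since vector stress would confound this assay.

Repeat the hypoxia challenge and judge the gene once most cells express it.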